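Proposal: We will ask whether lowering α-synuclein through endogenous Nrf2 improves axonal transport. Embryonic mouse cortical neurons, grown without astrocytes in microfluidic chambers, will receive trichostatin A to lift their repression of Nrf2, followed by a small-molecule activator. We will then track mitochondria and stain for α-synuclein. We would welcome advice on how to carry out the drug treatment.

Review: The open choice concerns a compound that can reach your endpoint by two routes. Inducers of a protective response are often reactive chemicals, and in poorly defended cells their damage may offset the protection, even while markers of the response look excellent.

Cortical neurons are such cells, and the customary activator, tBHQ, stresses them from about 10 µM. After de-repression, that dose can induce Nrf2 targets yet leaves α-synuclein essentially unchanged, possibly because oxidative stress encourages aggregation. You would be tracking mitochondria without having produced the reduction you meant to study.

Please select the compound that stresses neurons least for a given amount of Nrf2 activation. Compare 5, 50 and 250 nM CDDO-TFEA with 1, 10 and 50 µM tBHQ for 8 hours. Measure activation by Srxn1 qPCR in separate astrocyte cultures, since repressed neurons won't respond. At doses giving equal Srxn1, compare neuronal Jun, a stress marker, and survival at 24–48 hours. This test favours nanomolar CDDO-TFEA, which does reduce α-synuclein after de-repression, but it too is an electrophile, so verify a harmless dose. Apply that for 24 hours, after 8 hours of 1 µM trichostatin A, to neurons overexpressing α-synuclein or seeded with fibrils, since the normal endogenous pool is spared.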